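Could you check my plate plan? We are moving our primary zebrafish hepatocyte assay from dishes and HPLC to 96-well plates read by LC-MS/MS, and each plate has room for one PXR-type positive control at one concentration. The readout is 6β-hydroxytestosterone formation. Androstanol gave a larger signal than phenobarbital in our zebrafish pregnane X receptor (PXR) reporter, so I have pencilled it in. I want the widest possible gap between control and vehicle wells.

Run a pilot plate with both compounds, and expect phenobarbital to win. The reporter roughly locates active concentrations, but it can misorder hepatocyte maxima, whichever detector you use. Millimolar phenobarbital may give about twice androstanol's activity, even though fish lack the constitutive androstane receptor that mediates its effect in mammals. Hepatocytes might clear the steroid faster than reporter cells do, although that is untested.

1. Dilute androstanol around 20 μM, its approximate half-maximal concentration. Take phenobarbital to 3 mM, since its midpoint is near 1 mM.
2. Expose for 48 hours with matched vehicles, and check viability.
3. Wash, add testosterone, and express product per minute per milligram of protein.
4. Fit a Hill curve to each series, keeping midpoint and maximum separate.
5. Adopt the compound and concentration giving the highest activity in healthy cells.

Include some wells in which androstanol is replenished, because stronger induction there would suggest depletion. The evidence for the expected order is thin, so let your pilot settle the choice.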